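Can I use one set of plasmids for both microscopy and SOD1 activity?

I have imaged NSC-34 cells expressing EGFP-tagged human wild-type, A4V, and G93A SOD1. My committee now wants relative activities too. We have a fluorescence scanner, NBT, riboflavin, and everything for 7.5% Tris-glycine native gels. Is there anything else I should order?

Order tdTomato versions of all three, plus inactive G85R. Your EGFP set is fine for microscopy and denaturing westerns, but on those gels it runs too close to the cells' own SOD1 to quantify. The scanner cannot see that enzyme, although its activity could make a defective mutant look healthy.

Scan the tdTomato gel before staining, then calculate background-subtracted fusion clearing over fluorescence, relative to wild type. Evidence for the separation is only qualitative, so check that untransfected and G85R lanes lack clearing where the fusions run. Otherwise, adjust gel percentage or running time.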